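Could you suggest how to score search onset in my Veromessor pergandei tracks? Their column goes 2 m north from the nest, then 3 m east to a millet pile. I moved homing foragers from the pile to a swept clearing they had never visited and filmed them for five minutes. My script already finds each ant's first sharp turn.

Stopping at that turn could label continued homing as search. Your ants may run west and then switch south, onto the inner leg's bearing, without pheromone or familiar scenery.

Measure each post-turn heading from its turning point and run a Rayleigh test. If headings cluster, check whether their mean's 95% confidence interval includes south and excludes the direct nestward bearing. That supports retracing, so test the following segment for search. Accept turns after only 1.2–2.4 m, since ants can switch well short of the bend. Evidence comes from few colonies, so check each of yours separately.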